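A hasty reader, seeing long mitochondria in every batch of Arabidopsis stained with MitoTracker Red, would call that their normal shape. Yet the dye can make them look longer than genetic markers do, possibly by altering membrane voltage or binding nonspecifically. Agreement between batches cannot expose an influence that they all share.

Any reagent used to observe living material may also be treating it, so that even the controls describe a treated state. Consider this case.

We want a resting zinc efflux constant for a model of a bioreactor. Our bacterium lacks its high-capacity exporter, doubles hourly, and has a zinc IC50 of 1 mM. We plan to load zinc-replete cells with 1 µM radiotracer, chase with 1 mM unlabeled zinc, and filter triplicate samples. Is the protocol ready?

It needs revision. The chase corresponds to the dye, and efflux to mitochondrial shape. At the IC50, zinc can accumulate massively, probably slowing label loss by inhibiting cells or diluting their internal tracer. The triplicates could agree on a constant roughly 40% below what a gentler chase gives, and the model would release zinc too slowly.

The chase is a dose, and must be chosen against this strain's tolerance. Start at 0.1 mM, still a hundredfold excess over tracer, and test doses on either side alongside an unchased control. Measure total cellular zinc by ICP-MS before and after each. Discard any dose at which label loss slows while total zinc soars, and report the retained constant as a net rate at its stated chase concentration.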